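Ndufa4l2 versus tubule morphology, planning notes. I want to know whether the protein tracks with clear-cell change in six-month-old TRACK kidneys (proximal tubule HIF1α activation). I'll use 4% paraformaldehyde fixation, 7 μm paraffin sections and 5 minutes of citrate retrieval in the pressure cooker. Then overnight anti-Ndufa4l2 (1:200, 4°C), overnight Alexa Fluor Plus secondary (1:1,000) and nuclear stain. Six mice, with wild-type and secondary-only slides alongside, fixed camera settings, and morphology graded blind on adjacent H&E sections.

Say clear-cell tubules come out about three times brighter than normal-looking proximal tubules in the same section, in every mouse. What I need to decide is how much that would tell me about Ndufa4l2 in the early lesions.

Let's start with what else could make a tubule three times brighter. The antibody might recognise the related Ndufa4, which our secondary-only slides wouldn't reveal. But Ndufa4 is abundant in normal, mitochondria-rich proximal tubules, and HIF1α tends to reduce mitochondrial content. To explain our result, it would have to triple where we expect it to fall. Shared background more likely compresses the contrast: if one unit in normal tubules includes half a unit of background, a measured 3:1 is really 5:1. Saturating the antibody or camera would also compress it.

Could morphology fool us? Clear cells lose lipid and much glycogen during processing, leaving cytoplasm in rims. Squeezing unchanged protein into a third of the area could triple rim brightness, but averaging over the whole epithelium removes that effect, and the empty space then dilutes the signal. Matching to H&E is also reasonable, since a 7 μm step is small beside a tubule roughly 40 to 50 μm wide.

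So, measuring whole epithelial profiles, we could conclude that Ndufa4l2 staining consistently tracks clear-cell change at six months, most likely reflecting more protein. That fits a HIF1α target and makes it a candidate marker of these early lesions, although threefold fluorescence needn't mean threefold protein. We wouldn't know whether it precedes or causes the change, because HIF1α could drive both independently. Younger kidneys would address the order, and knocking down Ndufa4l2 in TRACK mice would address its contribution.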